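Assigning a whole signal to one component overstates that component when other contributions escape the blank.

Polymer on carbon nanotubes, for example, is estimated from weight lost on heating in oxygen. Polyamine-coated tubes probably burn at temperatures that bare tubes withstand, so tube carbon is counted as coating even after a bare-tube correction.

Similarly, maximum glycolysis is estimated from acid released by drug-treated cells. Sugar-free cells can read zero before the drugs yet give a signal afterwards, probably from overestimated acidification or an unidentified acid. In each case, the background depends on the conditions.

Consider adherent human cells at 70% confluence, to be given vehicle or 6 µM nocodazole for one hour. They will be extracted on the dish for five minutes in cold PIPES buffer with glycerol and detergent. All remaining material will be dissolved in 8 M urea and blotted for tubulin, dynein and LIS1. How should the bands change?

Here too, one signal has several sources. Microtubule-bound protein corresponds to the polymer or glycolytic acid, and protein on nuclei to the changeable background. Ignoring the latter, we would predict three weaker bands and take any exception for a non-binder.

The analogies cannot supply the actual direction, which has to be known. Tubulin falls, but dynein and LIS1 rise, as do dynactin and BICD2, apparently through recruitment to the extraction-resistant nuclear envelope. Each band reports gain elsewhere minus loss from microtubules.

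Expect that increase, and measure its size in your cells. Confirm microtubule loss with tubulin and EML4 or MAP4, then locate dynein by imaging both treatments before and after extraction.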